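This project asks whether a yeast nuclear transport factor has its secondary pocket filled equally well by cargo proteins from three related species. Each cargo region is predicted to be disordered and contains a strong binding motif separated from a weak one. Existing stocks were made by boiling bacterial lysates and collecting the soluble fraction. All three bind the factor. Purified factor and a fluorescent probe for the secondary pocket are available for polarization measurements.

The primary analysis will use new stocks purified cold without denaturants. Boiling may permanently disturb local structure that lets the motifs engage together. Because the strong motif would still bind, such damage could pass unnoticed and masquerade as a species difference.

Pocket competition will be the primary outcome. We will determine the probe's Kd for each factor batch and titrate each cargo. Given total factor P, probe L and cargo C, and bound probe B, we will calculate R = Kd × B/(L − B), X = P − B − R, and the competition constant Kc = R × (C − X)/X.

Overall affinity will be measured without washing, alongside identically prepared weak-motif deletions and anchor mutants. We will infer good cooperation where Kc approaches the overall dissociation constant and deletion weakens binding.

Evidence for lasting damage is limited to one protein pair, so boiled stocks will be tested separately. They will be accepted only if their masses are intact and their Kc values match those of native material.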